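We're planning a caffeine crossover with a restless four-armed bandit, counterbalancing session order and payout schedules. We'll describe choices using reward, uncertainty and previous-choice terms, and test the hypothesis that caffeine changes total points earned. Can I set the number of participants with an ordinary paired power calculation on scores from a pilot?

Most people would worry about practice, but counterbalancing keeps that from favouring either treatment.

More interesting is that your model stipulates how far back repetition reaches, and a wrong stipulation leaks into whatever is estimated alongside it. Gene-knockdown screens can produce false hits that way, when depletion is assumed proportional to generations grown. In a bandit, repetition of older choices passes for uncertainty avoidance and can mask a drug's effect on exploration. Estimating that effect calls for a decaying choice trace, with drug shifts on its weight and update rate.

However, the error can only reach quantities that come out of the fit. Your exploration weight may well be biased, but points are summed straight from the task log, and no model of perseveration can change them or their variance.

Go ahead as planned. Choose the smallest difference in points that matters, divide it by the pilot's standard deviation of within-person differences, and calculate the sample size at your chosen power. Round up to fill the counterbalanced orders equally.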